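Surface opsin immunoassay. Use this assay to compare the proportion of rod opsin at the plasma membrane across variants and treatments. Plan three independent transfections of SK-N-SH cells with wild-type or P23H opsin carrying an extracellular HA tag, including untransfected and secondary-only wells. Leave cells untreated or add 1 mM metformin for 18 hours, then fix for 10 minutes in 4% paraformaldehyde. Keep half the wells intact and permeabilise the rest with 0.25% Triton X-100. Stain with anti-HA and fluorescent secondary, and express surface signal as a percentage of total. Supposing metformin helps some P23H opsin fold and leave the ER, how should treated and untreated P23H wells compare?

Treated P23H wells should show a higher surface percentage than untreated wells, though probably still below wild type. Untreated P23H is largely retained in the ER and degraded, so its HA tag is detected mainly after permeabilisation. Opsin that folds and reaches the membrane exposes the tag on intact cells, raising surface signal relative to total.

Slower internalisation could also raise surface staining, but it can only preserve opsin that has already arrived. Little untreated P23H gets that far, and any such effect would push in the same direction as improved folding. Subtract control background, calculate the percentage for each transfection, and compare treatments across the three paired replicates.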